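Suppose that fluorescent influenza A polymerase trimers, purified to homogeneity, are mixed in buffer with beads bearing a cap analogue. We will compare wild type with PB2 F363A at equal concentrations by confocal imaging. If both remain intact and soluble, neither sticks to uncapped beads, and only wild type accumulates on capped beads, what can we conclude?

A single substitution is again being used to explain where a complex lingers. Such changes can break several contacts, so the intended one may receive undue credit. In nuclei, F363A assembles but largely loses RNA polymerase II association, probably contributing to its fourfold faster diffusion. F404A retains that partner and normal mobility, although its disputed cap defect needs verifying.

For a lost host contact to mislead, however, the partner must be present to hold the wild type. This mixture contains no host proteins, and the uncapped beads show that retention requires the cap. Take the ordinary reading: subtract the uncapped-bead signal, normalise to wild type, and conclude that F363A impairs cap binding under these conditions.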